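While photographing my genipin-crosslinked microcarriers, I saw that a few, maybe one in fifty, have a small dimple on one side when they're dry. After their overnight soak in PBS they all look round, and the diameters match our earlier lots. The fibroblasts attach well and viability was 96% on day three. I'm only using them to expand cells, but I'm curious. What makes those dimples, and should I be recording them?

Those dimples are almost certainly harmless drying marks. The surface of a bead dries and stiffens first, and as the wetter core keeps shrinking, that skin buckles inward at its weakest spot, much like a dent in a ping-pong ball. Soaking lets the crosslinked network swell back to its original shape, which is why they all look round by morning.

A couple of other things leave a similar mark, and your photographs may be enough to tell them apart:

- A bead that dried against a neighbour or the dish tends to have a flat or shallow circular patch, whereas buckling usually leaves a deeper, smooth bowl.
- A small air bubble or oil droplet just under the surface can leave a pocket that caves in on drying. You can often see it as a dark-rimmed inclusion when you focus through the wet bead in brightfield.

You don't need to track them formally for cell expansion. With full recovery of shape, matching diameters, good attachment and 96% viability, the lot is doing everything you need, and there's no reason to sort the beads or change your process. I'd just save one photograph with a scale bar and add a line to the lot record, such as "about 2% dimpled when dry, all round after overnight PBS," along with how they were dried. That gives you a baseline if you ever scale up or change the drying method.

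They would only deserve another look if a future lot had many more, or if the dents survived soaking or came with cracks and fragments. In that case, drying more slowly in a thinner layer is the first thing to try. For now, carry on using them as they are.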